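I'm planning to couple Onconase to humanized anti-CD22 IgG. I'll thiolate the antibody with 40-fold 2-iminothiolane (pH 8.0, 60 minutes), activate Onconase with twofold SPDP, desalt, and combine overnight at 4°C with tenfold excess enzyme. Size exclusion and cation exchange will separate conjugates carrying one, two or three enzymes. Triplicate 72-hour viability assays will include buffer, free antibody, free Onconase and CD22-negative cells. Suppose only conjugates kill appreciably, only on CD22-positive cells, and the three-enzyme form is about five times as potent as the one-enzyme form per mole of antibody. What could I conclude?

Iminothiolane puts thiols on antibody lysines, and these react with SPDP-activated Onconase to form reducible disulfides. Onconase enters cells poorly alone, but CD22 internalizes readily, carrying in bound conjugate so that released enzyme can reach the cytosol and degrade RNA.

Random coupling could in principle obstruct the antigen-binding sites. However, an IgG has roughly 80–90 lysines, mostly far from those sites, and a 40-fold reagent excess typically modifies only a handful. Your three forms also come from the same thiolated antibody, and their selective killing shows that useful binding survives. Any additional obstruction should be greatest with three enzymes attached, which would shrink that form's advantage, so it cannot explain your ranking.

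You could conclude that conjugation turns Onconase into a cytotoxin selective for CD22-positive cells, and that higher loading increases potency over this range. The free antibody and enzyme controls show that neither component suffices at the doses tested, while the spared CD22-negative cells support delivery through CD22.

Fivefold per mole of antibody is about 1.7-fold per mole of Onconase, so most of the gain comes from carrying three times the payload. I would report IC50 values both ways with confidence intervals, and call the gain more than proportional only if the interval for that 1.7-fold ratio excludes one. The three-enzyme conjugate is your most potent form in vitro and the one to take forward.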